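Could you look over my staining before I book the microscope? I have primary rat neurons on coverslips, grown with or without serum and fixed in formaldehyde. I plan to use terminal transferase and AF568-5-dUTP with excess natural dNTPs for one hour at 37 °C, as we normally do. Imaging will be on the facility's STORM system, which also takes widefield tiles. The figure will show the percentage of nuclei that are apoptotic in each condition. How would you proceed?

During apoptosis, nucleases cut a cell's DNA into an enormous number of fragments. Terminal transferase adds tails to the exposed 3′ ends, and even if only some tails contain dye, the nucleus becomes much brighter than its healthy neighbours.

Incomplete labelling becomes a problem when each break is counted as a separate spot. Natural dNTPs seem to be incorporated much faster than bulky dye nucleotides, so some ends stay dark and drop out of the tally. That work calls for excess dye-dUTP and about 12 hours of incubation. Your figure reports the percentage of apoptotic nuclei, and a share of dark ends will not change how those nuclei are scored. Go ahead with your normal TUNEL stain.

1. Wash the fixed coverslips in PBS and permeabilize them as usual.
2. Treat a spare coverslip with DNase I as a positive control, keeping it apart from the others. Reserve another for reaction mix without transferase.
3. Apply your usual mix for one hour at 37 °C in a covered, humid chamber, processing both conditions together.
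4. Stop the reaction as your protocol directs, rinse three times in PBS, counterstain with DAPI and mount.
5. Collect widefield tiles at fixed exposure settings, choosing positions without looking at the AF568 channel.
6. Confirm that the DNase control is bright and the enzyme-free control is dim. Set one positivity threshold and score with the conditions concealed, checking for condensed or fragmented nuclei because other forms of death can also stain.
7. Divide the number of apoptotic nuclei by the total number of nuclei and multiply by 100. Compare conditions using independent neuron preparations as replicates.

Record total nuclei per field as well, since dead neurons can detach before fixation.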